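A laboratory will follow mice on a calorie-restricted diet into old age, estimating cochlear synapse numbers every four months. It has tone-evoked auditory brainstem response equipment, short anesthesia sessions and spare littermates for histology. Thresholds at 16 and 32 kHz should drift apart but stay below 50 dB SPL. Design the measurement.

Model answer: The target quantity will change alongside a nuisance, sensitivity, which invites using a stimulus large enough to overwhelm the nuisance. Yet that can sacrifice more information than it saves, perhaps by drawing responses from outside the region of interest.

Here, choosing 80 dB SPL to get past failing outer hair cells would give less accurate synapse estimates, and a small dietary benefit could be missed.

The best level has to be learned empirically. For widespread loss in mice, wave 1 amplitude at 60 dB SPL does better than amplitude at 80 or growth slopes, and rivals the best envelope following response, so no new equipment is needed. Record at 60, increasing the averages as ears deteriorate. In littermates spanning the ages and diets, fit synapses = b0 + b1 × amplitude at matching frequencies. Before applying it, require it to beat an intercept-only model in cross-validation grouped by mouse.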